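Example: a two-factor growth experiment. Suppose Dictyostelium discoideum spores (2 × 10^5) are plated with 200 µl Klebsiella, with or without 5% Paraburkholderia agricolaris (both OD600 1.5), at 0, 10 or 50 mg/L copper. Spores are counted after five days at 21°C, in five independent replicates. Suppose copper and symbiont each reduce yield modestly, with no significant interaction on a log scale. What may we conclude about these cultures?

I'll start with what the log scale means here. If two effects add on that scale, they multiply on the original one. For illustration, if copper leaves 80% of the control yield and the symbiont also leaves 80%, I would expect 64% with both. An absent interaction therefore means that copper removes about the same fraction of spores with or without the symbiont, even though the absolute number lost differs.

My first concern is how much weight a nonsignificant interaction can bear. It is a difference between differences, so it is estimated less precisely than either main effect. With five replicates and modest effects, partial protection or slight aggravation could go undetected. A dramatic rescue or collapse would probably have shown up, and the confidence interval tells me where that boundary lies. This limits the wording without overturning the result.

I also wonder whether the treatments act through the food. Replacing 5% of the Klebsiella inoculum is too small a change to matter much by itself, because the bacteria multiply into a lawn on nutrient plates. Copper or Paraburkholderia could alter that lawn later, and spore counts cannot separate this from direct harm to the amoebae. That would matter for a claim about mechanism, but either route is a real effect on the yield of these cultures.

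I would conclude that copper and P. agricolaris each modestly lower five-day spore yield under these conditions, and that their combined effect is consistent with the product of their separate effects. Cultures given both should yield the least, and there is no evidence that the symbiont either protects against copper or increases sensitivity to it over this range. I would report the fold changes and the interval on the interaction, without claiming that the two act through independent mechanisms.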